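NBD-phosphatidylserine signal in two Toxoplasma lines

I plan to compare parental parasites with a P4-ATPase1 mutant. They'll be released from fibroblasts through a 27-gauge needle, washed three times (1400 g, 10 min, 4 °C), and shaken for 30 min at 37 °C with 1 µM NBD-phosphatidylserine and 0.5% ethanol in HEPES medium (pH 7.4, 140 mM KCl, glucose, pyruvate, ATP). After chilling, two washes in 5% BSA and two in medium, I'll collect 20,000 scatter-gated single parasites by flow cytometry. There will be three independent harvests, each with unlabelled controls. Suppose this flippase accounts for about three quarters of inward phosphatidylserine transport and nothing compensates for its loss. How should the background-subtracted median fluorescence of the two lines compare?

Let's follow the probe. It enters the outer leaflet, some is flipped inward, and chilling slows further movement while BSA extracts what remains outside. After subtracting autofluorescence, we are mostly measuring internalised label.

Could the needle, spins and washes damage enough parasites to confuse that? A leaky cell could stain internally or lose label to BSA. But syringe release and these spins are routine for tachyzoites, and 30 minutes in potassium-rich medium with energy substrates is mild. Ethanol can trigger calcium signalling and microneme secretion, but 0.5% should not permeabilise them, and both lines receive it. We are also taking a median, so damage would need to affect a substantial fraction of the gated mutants to erase a fourfold difference. Nothing here suggests that, and a far-red viability dye would readily confirm it.

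Could the label report something besides flipping? Endocytosis or incomplete extraction would add signal that unlabelled controls cannot subtract. Lipases or the parasite's phosphatidylserine decarboxylase could also alter the lipid while leaving it fluorescent. Conversion inside matters little if the label stays there, while conversion outside would need to consume much of the probe during this short incubation of washed parasites. Two washes in 5% BSA should leave little on the surface. For scale, an extra shared signal equal to a tenth of parental uptake would move our ratio only from 0.25 to about 0.32.

We should therefore expect the mutant's background-subtracted median to be roughly a quarter of the parental value, or about fourfold lower. Residual label, or parental uptake beginning to level off by 30 minutes, would nudge that fraction upward, but the mutant should remain clearly dimmer.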